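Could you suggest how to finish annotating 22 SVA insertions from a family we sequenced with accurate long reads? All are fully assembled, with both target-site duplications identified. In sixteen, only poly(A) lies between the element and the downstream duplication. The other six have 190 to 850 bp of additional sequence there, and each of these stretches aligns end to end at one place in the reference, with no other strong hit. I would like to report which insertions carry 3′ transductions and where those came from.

The standard rule accepts extra sequence of at least 30 bp that maps uniquely, and its weakness is that it can miss two kinds of real event. One is a transduction as short as about 9 bp, often just the parent element's target-site duplication. The other is a segment with several hits because sibling insertions in the reference carry it too.

Your insertions include neither kind. Sixteen have no extra sequence for a cutoff to discard, and the other six are long and have one hit apiece. Go ahead with the standard rule.

1. Trim the poly(A) from the six segments and record the coordinates and strand of each match.
2. View each locus in a genome browser as a routine annotation check, and note any SVA just upstream as the likely source. A clear origin is enough even without one, since the source may be rare or lost.
3. Report six of 22 insertions as carrying 3′ transductions, with their lengths and origins. Count an insertion shared by relatives once.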